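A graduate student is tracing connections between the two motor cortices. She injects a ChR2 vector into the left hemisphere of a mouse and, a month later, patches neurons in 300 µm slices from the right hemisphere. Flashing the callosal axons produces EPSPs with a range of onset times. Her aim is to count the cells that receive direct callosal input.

**When can a test for direct input omit the customary 4-aminopyridine (4-AP)?**

It can in vivo, where direct EPSPs evoked at about 20 mW persist in 1 mM topical tetrodotoxin (TTX), making the convulsant unnecessary.

**Does that describe her experiment?**

No. She works in slices, where TTX generally silences direct and indirect responses alike, and 4-AP is needed to restore release from illuminated terminals.

**What should she do?**

She should bath-apply the usual 1 µM TTX, add roughly 100 µM 4-AP, and count the cells whose EPSPs recover.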